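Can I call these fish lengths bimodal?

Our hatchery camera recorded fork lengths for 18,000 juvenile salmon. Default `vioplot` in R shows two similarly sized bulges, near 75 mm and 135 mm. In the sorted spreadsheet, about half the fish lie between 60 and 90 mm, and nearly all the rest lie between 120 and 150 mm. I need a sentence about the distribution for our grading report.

Yes, call the lengths bimodal and keep your figure. The time to doubt default `vioplot` is when it draws a single bulge, because its smoothing can merge groups whose centres are only around two and a half within-group standard deviations apart, even in huge samples. That would call for a dip test and another density plot. Your two peaks are already visible, and the raw lengths leave a nearly empty 30 mm stretch between them, so smoothing has not concealed the split. Report both peak positions and the share of fish in each group.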